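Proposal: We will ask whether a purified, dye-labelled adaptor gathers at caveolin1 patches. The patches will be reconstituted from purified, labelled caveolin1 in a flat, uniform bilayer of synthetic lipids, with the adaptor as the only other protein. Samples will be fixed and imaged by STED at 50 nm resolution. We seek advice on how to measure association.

Review: The applicants will be reading association from coincident spots. That becomes unreliable when a second structure habitually lies too close to resolve, because its contents are assigned to the first. In cells, clathrin coats often border caveolae, letting a clathrin protein overlap about 20% of them, as a true subset partner might, and still pass randomization and membrane controls. There one must label clathrin as well and score caveolae individually.

This bilayer, however, contains only the two proteins under study. It offers no clathrin coat or other neighbouring assembly for the adaptor to occupy.

I recommend ordinary two-colour imaging. Count the patches with above-background adaptor signal within about 75 nm of their centres, and compare that fraction with randomized positions. A clathrin channel would have nothing to show.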